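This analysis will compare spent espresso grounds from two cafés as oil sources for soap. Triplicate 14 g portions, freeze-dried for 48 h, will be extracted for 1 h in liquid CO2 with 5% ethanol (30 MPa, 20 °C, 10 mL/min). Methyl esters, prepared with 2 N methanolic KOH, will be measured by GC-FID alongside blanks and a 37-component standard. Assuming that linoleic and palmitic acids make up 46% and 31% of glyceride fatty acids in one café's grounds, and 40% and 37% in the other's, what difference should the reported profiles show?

I first wonder whether the extraction could favor some fatty acids. Cold, dense CO2 with ethanol does discriminate between lipid classes, and an hour may leave some oil behind. But linoleic and palmitic acids mostly sit together in mixed triglycerides of similar size and solubility. To erase a six-point gap, the solvent would have to sort those molecules strongly, and differently for the two cafés. With both samples freeze-dried and about 600 mL of solvent passing through each portion, I would expect a bias of roughly a point or so, mostly shared.

Next I consider the KOH. It transesterifies glycerides but turns free fatty acids into soaps, which escape measurement. Grounds stored damp could contain appreciable free acid, so this would matter for total fatty acid yield. Here, though, the stated percentages refer to glycerides, which the reagent converts well under the usual brief, dry conditions.

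The same reagent also releases fatty acids from coffee's cafestol and kahweol esters, which are relatively rich in palmitate. These carry only one acyl chain each and supply roughly a tenth of the esterified fatty acids. If that pool were fifteen points richer in palmitate than the glycerides, it would raise the reported value by about one and a half points. That could nudge both profiles, but it is too small, and too similar between coffees, to hide the contrast.

I therefore expect the reported profiles to show the real difference: the first café about six percentage points higher in linoleic acid, near 46% versus 40%, and about six points lower in palmitic acid, near 31% versus 37%. The linoleic-to-palmitic ratios should be about 1.5 and 1.1. Other things being equal, the second café's oil should make a somewhat harder soap that is less prone to rancidity.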